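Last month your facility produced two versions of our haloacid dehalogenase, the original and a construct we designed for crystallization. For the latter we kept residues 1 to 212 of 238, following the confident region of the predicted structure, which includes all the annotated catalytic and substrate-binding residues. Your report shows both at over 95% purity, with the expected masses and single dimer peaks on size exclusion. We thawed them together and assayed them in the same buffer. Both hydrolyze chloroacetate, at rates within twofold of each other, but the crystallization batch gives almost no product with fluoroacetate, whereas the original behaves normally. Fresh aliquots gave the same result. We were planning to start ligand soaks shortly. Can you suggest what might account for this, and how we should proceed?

The likeliest explanation is that residues 213 to 238 are needed for defluorination. In haloacid dehalogenases, an intact active site can be enough for dechlorination while defluorination also depends on residues elsewhere, notably in the flexible C-terminus. The mechanism is uncertain, but a tail predicted with low confidence may still close over the active site or position nearby residues, and cleaving the carbon-fluorine bond is much more demanding than removing chloride. The correct masses, intact dimers and retained chloroacetate activity argue against a bad preparation.

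I would hold the fluoroacetate soaks, since this construct could give a misleading picture of catalysis. Set up trials with the full-length protein now, microseeding from truncated crystals if you have them. In parallel, make constructs ending near residues 220, 226 and 232, and take forward the shortest that retains the original ratio of fluoroacetate to chloroacetate activity. Choose by assay, since a compact halide pocket in a model or simulation does not reliably indicate defluorination. If the truncation moved a C-terminal tag closer to the active site, also test it without the tag.

Meanwhile, compare both existing proteins at roughly 1 to 50 mM fluoroacetate, going higher if rates are still rising, with enzyme-free blanks and extra truncated enzyme to detect slow turnover. Recovery at high substrate suggests weaker binding, while a low plateau suggests impaired catalysis.

If only the full-length enzyme works, alanine substitutions across the tail should locate the important residues. For a substrate complex, cocrystallize a full-length variant with the nucleophilic aspartate changed to asparagine or alanine, since active enzyme would consume the ligand and crystal packing may prevent the tail from closing during a soak.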